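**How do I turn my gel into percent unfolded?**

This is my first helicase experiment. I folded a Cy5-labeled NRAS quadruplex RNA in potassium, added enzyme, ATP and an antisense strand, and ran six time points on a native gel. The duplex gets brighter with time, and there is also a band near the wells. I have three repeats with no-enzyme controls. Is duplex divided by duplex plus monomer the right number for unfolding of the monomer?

**Best answer:** That ratio works only if the upper band is negligible throughout. Yours may be intermolecular quadruplex, which can supply all the duplex while your monomer stays folded.

Express every band, including the upper one, as a fraction of its whole lane, and plot each against time. Take the monomer fraction, m, and calculate percent unfolded as 100 × [1 − m(t)/m(0)]. Check across repeats that m falls further with enzyme than without. If m holds steady, report no detectable intramolecular unfolding, however bright the duplex becomes.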